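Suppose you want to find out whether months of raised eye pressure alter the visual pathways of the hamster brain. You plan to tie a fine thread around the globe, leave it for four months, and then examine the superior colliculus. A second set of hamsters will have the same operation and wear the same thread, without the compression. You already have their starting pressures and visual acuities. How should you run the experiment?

Start with the comparison animals, because that is where you can lose your effect. Most of you would lay the thread neatly against the eye, slip forceps under it, see a normal pressure and feel satisfied. In rats, that very fit often doubles the pressure three to five weeks later, and ganglion cells die. It happens after the eye has finished growing, too. We do not know why the loop seems to tighten, so do not count on another knot to save you.

Our knowledge here is limited and comes from rats. For hamsters, run a pilot: photograph very loose loops, watch pressure for five weeks at minimum, and take the eyes that stay normal as your template.

Here is the rat procedure to adapt. Anchor 8-0 nylon under the conjunctiva at five or six points, 1.5 mm behind the limbus. Make a slipknot and lock it with three simple throws. For a sham, you must still see daylight under the exposed thread after that third throw. If you cannot, start again. For a gradual rise, let it lie flat without squeezing. For an immediate rise, pull until forceps meet resistance.

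Take a pressure at two minutes. A tight loop gives about 45 mmHg in a rat, but flat and loose loops both read normal. So keep measuring everyone, weekly, awake, at the same time of day, for all four months.

Write your criteria first, checking the threshold against your hamsters' baselines. You might require 80% or more of sham readings below 20 mmHg, and 80% or more of gradual-group readings at or above 20 from week five. Look at each trajectory and declare every exclusion.

Finally, budget extra animals, because some loose shams fail and two eyes of one animal are not independent. Judge vision against both shams and baseline, as shams can lose acuity. And never merge gradual and immediate groups, because similar cell loss can conceal different cytokine and microglial responses.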